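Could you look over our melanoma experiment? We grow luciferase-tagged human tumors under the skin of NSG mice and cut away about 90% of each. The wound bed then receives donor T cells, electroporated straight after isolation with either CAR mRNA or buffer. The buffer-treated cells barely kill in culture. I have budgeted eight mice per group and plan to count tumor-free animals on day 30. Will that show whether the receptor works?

Probably not. Injected onto so little tumor, unexpanded T cells without a CAR may clear 80–100% of tumors, whatever they do in culture. That leaves day 30 almost no room to show benefit.

Make early burden your primary endpoint. Image after surgery and on days 2, 4, 6 and 8, then compare changes in log bioluminescence against same-donor mock cells. Transient CARs act early, while background regression tends to come later. Consider expanding the cells for five days to reduce that background. The evidence is thin and comes from glioblastoma, with timing established for two doses of expanded cells, so pilot your own preparation first.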